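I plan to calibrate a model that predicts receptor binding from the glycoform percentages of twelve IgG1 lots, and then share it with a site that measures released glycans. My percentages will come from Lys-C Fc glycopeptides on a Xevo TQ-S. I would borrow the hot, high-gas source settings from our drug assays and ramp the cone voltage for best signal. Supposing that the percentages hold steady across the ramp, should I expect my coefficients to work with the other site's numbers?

Not on that evidence. Your percentages could be steady and still be biased by in-source fragmentation, which understates larger glycoforms, especially sialylated ones, and inflates smaller ones. A model fitted to them would carry that bias to the other site.

For this glycopeptide on the TQ-S, fragmentation does not change significantly as cone voltage and source offset are tuned for sensitivity, so expect a flat ramp whether or not the ions survive. It falls with lower desolvation temperature, lower desolvation gas flow and, to a lesser extent, lower capillary voltage. Those are the settings you were going to borrow unexamined.

Do the following before fitting anything.

1. Choose a sialylated glycoform and add a transition for the same form with one fewer sialic acid.
2. Separate the native smaller form chromatographically, or inject a pure sialylated standard, so that real material is not counted as a fragment.
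3. At the parent's retention time, integrate the parent area P and the smaller form's area D. Calculate F = D/(D + P).
4. Look for other smaller glycoforms at that retention time, since F follows only one loss.
5. Optimize temperature, gas flow and capillary voltage together, watching both F and parent signal. For the 4+ ion at 0.15 mL/min in 0.02% TFA, use 350–450 °C, 400 L/h and 3 kV. Expect negligible fragmentation with no loss of sensitivity on the m/z 138 oxonium ion.
6. If your LC conditions differ, precede step 5 with triplicate injections of one digest at the borrowed settings, with only cone and offset lowered, and with only temperature, gas and capillary voltage lowered. Tune whichever group reduces F, or both if both do.

Set cone and offset for sensitivity wherever F ignores them. Once the losses are negligible, acquire the twelve lots and fit your model to those data.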